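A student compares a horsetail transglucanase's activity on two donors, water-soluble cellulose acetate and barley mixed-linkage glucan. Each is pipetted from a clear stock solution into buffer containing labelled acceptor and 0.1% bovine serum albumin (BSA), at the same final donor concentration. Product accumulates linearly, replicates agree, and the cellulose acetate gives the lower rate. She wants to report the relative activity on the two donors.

**1. When can routine BSA levels distort a donor comparison?**

They can when one donor is insoluble cellulose. Enzyme probably sticks to the fibres, suppressing that rate unless BSA is raised to around 3%.

**2. Does that apply to her assay?**

No. Her cellulose derivative is dissolved, as is the glucan, so there are no fibres to retain enzyme.

**3. What should she do?**

She should keep 0.1% BSA, divide the blank-corrected cellulose acetate rate by the glucan rate, and report that ratio with its uncertainty and assay conditions.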